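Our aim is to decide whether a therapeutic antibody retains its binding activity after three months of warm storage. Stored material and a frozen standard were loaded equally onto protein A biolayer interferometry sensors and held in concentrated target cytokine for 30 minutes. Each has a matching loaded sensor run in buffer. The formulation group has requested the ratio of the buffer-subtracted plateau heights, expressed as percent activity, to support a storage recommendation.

The ratio will be calculated only once we know that plateau height reflects binding alone. Antigen speeds the release of some antibodies from protein A, a loss that even stable buffer sensors cannot register. If the load is five times the antigen signal, shedding a tenth removes about half the response. We cannot assume this cancels between materials.

**Qualification.** Equally loaded sensors of each material will spend up to two hours in the highest cytokine concentration, an unrelated protein, or buffer. Cytokine will also be tested on an unrelated antibody. Raw traces that fall faster than their reference only with the matching pair will count as induced release, even if they remain above it.

**Confirmation.** Both materials will also be coupled covalently to amine-reactive sensors, and curve shapes and constants will be compared across formats. Too little is known to predict which antibodies are affected.

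**Decision.** If release is absent and the formats agree, the existing ratio stands. Otherwise, the storage recommendation will rest on covalent measurements, normalized for the amount immobilized.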